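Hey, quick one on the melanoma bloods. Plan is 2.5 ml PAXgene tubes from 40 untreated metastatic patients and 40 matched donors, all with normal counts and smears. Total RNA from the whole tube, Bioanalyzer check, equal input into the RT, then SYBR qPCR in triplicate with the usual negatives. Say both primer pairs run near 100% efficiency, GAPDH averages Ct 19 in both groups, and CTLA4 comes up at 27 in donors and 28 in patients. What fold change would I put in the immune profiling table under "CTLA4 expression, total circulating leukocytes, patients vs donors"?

ΔCt is 8 in donors and 9 in patients, so ΔΔCt is +1, which at those efficiencies means half as much transcript. Melanoma cells can express CTLA4, but circulating tumour cells typically number roughly a few to tens per ml, against several million leukocytes, including around a million T cells. That is far too few to matter, and they would push the patient signal up anyway. Your leukocyte heading is fine.

Put 0.5-fold in the table, meaning about 50% lower CTLA4 mRNA in patients than donors, normalised to GAPDH.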